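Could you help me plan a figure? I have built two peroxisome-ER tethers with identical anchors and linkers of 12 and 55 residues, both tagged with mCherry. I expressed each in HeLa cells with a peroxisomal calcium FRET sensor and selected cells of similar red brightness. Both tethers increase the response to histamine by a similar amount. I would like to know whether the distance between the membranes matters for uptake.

Native ACBD5 contacts may be covering for a weaker tether, so ask whether each construct can rescue their loss. Equal brightness also leaves spacing unresolved, because a linker can change both targeting and where peroxisomes sit.

1. Combine control or ACBD5 siRNA with each tether and a non-bridging control. Give siRNA 72 hours and plasmids 24 hours before imaging. Confirm depletion by immunoblot and detachment by faster peroxisome movement before stimulation.
2. Measure each cell's fraction of mCherry on peroxisomes and their distance from the nucleus. Compare cells with overlapping peroxisomal mCherry intensities.
3. Apply 100 µM histamine without external calcium, then 1 mM calcium after recovery. Depletion should mainly reduce the first response.
4. Report baseline, peak and rise, since a lower baseline can enlarge the rise. Repeat with a cytosolic sensor.
5. Test the tether-by-depletion interaction across independent transfections, checking that it holds at similar targeting and position.

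Run a pilot, as the evidence is limited and the matching is unvalidated. Claim a spacing effect only if electron microscopy shows different gaps, with comparable targeting, position, contact extent and cytosolic responses.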